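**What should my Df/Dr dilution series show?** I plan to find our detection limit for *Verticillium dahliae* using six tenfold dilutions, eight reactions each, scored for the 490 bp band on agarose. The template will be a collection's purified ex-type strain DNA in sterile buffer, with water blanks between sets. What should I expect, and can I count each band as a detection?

**Best answer.** Stray amplicon is the standard worry at low concentrations, but your interspersed blanks monitor that.

Equating one signal with one species can mislead when something else in the sample shares the signal. With unknown cultures, these primers can give the same band from the lookalike *Gibellulopsis nigrescens*, so positives remain presumptive until their ITS sequences are placed among trusted references. For that to happen, though, another fungus's DNA must be in the tube. Yours contains only DNA from the strain that anchors the species name.

Expect consistent bands at high concentrations, then patchy ones as template runs out. With clean blanks, count every 490 bp band as a detection, and report the fraction positive at each dilution, along with the lowest concentration at which all eight amplify.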